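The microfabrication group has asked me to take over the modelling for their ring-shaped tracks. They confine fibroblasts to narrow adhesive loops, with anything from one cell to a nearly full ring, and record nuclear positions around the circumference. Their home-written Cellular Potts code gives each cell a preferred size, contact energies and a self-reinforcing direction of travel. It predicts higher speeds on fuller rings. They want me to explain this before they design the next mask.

On a narrow loop, a cell meeting another should have little room to get by. I need to see how the code resolves those encounters. If a cell can shed pixels and reassemble beyond its neighbour, the predicted speed may come from leaking through obstacles. Size energies permit such splitting whatever the geometry, and a plot of mean speed would never show it.

I will replay collisions with individually coloured cells and tally disconnected pieces at each occupancy. If the ring is stored as a periodic strip, cells spanning the seam must count as whole.

The essential job is to add a rule refusing any update that disconnects a cell, then redo every occupancy with the old parameters. Afterwards I will check that one fibroblast alone still circulates realistically, adjust if necessary, and vary propulsion and contact energies, since I do not know how susceptible rings are.

Cells could really speed up by settling on a common direction, so I will compare persistence too. But if stopping the breakage removes the gain, that prediction should not shape the mask.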